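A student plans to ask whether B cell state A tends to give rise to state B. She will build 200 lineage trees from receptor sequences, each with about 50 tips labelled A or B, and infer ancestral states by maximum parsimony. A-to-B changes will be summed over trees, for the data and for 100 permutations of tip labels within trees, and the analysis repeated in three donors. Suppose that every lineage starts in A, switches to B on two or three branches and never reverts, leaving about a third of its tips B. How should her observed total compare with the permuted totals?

The true history contains 400 to 600 A-to-B switches across 200 trees. Parsimony should recover roughly that number, occasionally merging neighbouring switches or misassigning a root. Because each switch is inherited, the 17 or so B tips in a tree occupy just two or three clades.

Permutation is meant to remove direction, but it also destroys this clustering. Scattered among 33 A tips, most B tips become isolated and need a change of their own. A shuffled tree would require roughly 12 to 15 changes, and since A remains the majority, most would be reconstructed as A-to-B, perhaps 10 to 12. Ambiguous ancestral assignments could shift that estimate, but nowhere near enough to bring it down to two or three.

Her observed total should therefore be far below the permuted totals, roughly 500 against 2,000 or more, and probably below all 100 permutations in every donor. A test for excess switches would give p near 1 despite strictly one-way differentiation, because the raw count mainly measures clustering. A better statistic is the fraction of all changes that run A-to-B, which should be near 1 in the data and lower after shuffling. That comparison should be checked on simulated reversible switching, since state frequencies also influence inferred direction.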